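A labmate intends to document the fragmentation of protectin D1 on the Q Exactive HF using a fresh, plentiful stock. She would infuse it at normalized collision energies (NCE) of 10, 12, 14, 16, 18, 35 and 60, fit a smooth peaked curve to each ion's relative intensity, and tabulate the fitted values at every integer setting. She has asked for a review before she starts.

The choice of energies needs changing most. Below an NCE of around 18, a Q Exactive HF often returns almost the same relative intensities for a lipid mediator regardless of the setting. Five of her seven points could therefore carry one point's worth of information, while a fragment could rise and peak unseen between 18 and 35. A curve could pass neatly through those data and still have the wrong shape.

With plentiful stock, she has no reason to economize. She should step from 10 to 60 one unit at a time, collecting about 16 scans per step, which takes roughly two minutes. She should then extract each ion within 5 ppm, divide by the summed intensity of its scan, and plot the result against NCE. Any initial level stretch, and the energy where it ends, will be visible.

The table needs changing too, because a smooth curve can slope where the measurements are level. She should fill the rows within any such stretch with measured intensities and begin the fitted values above its end.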